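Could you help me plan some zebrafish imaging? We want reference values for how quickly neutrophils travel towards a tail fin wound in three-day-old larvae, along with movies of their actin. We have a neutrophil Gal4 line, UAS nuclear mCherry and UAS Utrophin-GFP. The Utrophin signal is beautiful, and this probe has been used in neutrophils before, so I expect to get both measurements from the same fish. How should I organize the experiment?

First find out whether the actin reporter changes the speed you want to report. Neither attractive images nor precedent settles this. In Drosophila pupal fat body cells with Lsp2-Gal4, Utrophin-GFP slows migration and distorts actin, whereas GMA-GFP alters speed without those distortions. LifeAct-GFP has no significant speed effect there, but that ranking may not transfer to fish.

1. Raise siblings expressing nuclear mCherry with and without Utrophin-GFP, using the same driver.
2. Match age, wound, temperature and frame interval, sampling quickly enough to follow individual neutrophils.
3. Track the red nuclei in both groups. Divide each corrected path length by its duration, then average per larva.
4. Divide the reporter group's mean by the control mean and subtract one. Calculate a confidence interval with larvae as replicates.
5. Examine confocal movies for thick bundles or unusually static actin.

Accept the line only if dynamics look normal and the interval excludes any bias large enough to matter for your reference values. Otherwise, put another reporter, such as LifeAct-GFP, through the same check.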